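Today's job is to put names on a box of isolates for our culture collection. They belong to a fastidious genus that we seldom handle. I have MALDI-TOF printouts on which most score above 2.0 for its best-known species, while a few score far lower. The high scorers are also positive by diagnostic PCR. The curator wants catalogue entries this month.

These scores arise from comparing protein peaks with whichever spectra somebody deposited. In a neglected genus, that may mean one species. Distant relatives share few peaks and fail, but a sister can share enough to pass, along with the PCR primer sites. My low scorers therefore cannot vouch for my high scorers.

I will read the library's species list first. If the nearest relatives are absent, even the high scorers stay at "sp." for now. Next I will compare nearly full-length 16S with type strains, remembering that 98% identity can span different species. I will then align and concatenate *groEL*, *recA* and *gyrB* for a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. A name requires membership of the cluster itself. Anything borderline needs average nucleotide identity in both directions, judged against 95–96%.

I cannot assume our instrument makes this mistake, since the evidence is slight and labs disagree. I will add confirmed spectra and see whether the closest relative separates in both scores and a dendrogram.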